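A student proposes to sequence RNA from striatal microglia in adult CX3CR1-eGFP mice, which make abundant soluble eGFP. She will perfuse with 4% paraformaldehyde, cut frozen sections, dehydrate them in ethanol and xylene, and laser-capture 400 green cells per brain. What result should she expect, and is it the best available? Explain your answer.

**Model answer.** One step is present only to protect a signal from later processing. Such protection is often unnecessary for abundant targets, since a surviving portion can be enough to detect. Collagen IV, for instance, stays prominent in mass spectra of basement membranes even after collagenase digestion, probably because its end domains resist the enzyme.

Here the abundant target is eGFP and the protection is fixation. She should see her cells, but recover less RNA, of poorer quality, and may wrongly regard that as the price of seeing them.

Bright eGFP cells need no aldehyde to remain identifiable through ethanol and xylene. Although ordinary fresh-frozen brain is usually dim, sucrose-treated brain keeps usable fluorescence, by an unproven mechanism, and can give an RNA integrity number above 8. She should perfuse with 20 ml each of PBS and 20% sucrose, leave the brain in cold 30% sucrose overnight, and freeze it in isopentane at −40 °C. She should then inspect one completely dried slide and measure RNA integrity in the tissue remaining after capture.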